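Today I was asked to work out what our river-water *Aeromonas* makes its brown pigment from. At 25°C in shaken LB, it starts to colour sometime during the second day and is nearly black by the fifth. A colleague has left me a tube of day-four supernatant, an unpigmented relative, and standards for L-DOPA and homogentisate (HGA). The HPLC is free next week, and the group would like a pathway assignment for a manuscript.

The first thing I need is younger broth. Free HGA tends to be most plentiful as colour first appears, and it can dwindle to almost nothing about half a day later. It probably oxidizes fast, with the products polymerizing long afterwards. A blank HGA trace from that day-four tube would tell me very little, even though the flask was still getting darker.

My plan is as follows.

1. I will follow a pilot flask by eye and by filtered-supernatant absorbance at 400 nm to locate the start of browning.
2. In fresh cultures, I will sample every 6 h across that window, keeping any overnight gap within 12 h. The sample I must not miss is the one at the first tint. I will sample the unpigmented relative alongside.
3. I will spin each aliquot straight away at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again, and freeze at −20°C.
4. Next week, I will dilute threefold in 10 mM acetic acid and filter at 0.45 µm.
5. I will load 20 µL onto the C18 column (4.6 × 250 mm, 5 µm) and run 90% 10 mM acetic acid with 10% methanol at 1 mL/min.
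6. I will read HGA at 290 nm and L-DOPA at 260–280 nm. HGA should emerge near 8.7 min, but my standards and spiked samples will decide peak identity.

L-DOPA by itself will not convince me, since nonpigmented *Aeromonas* can have it too. Early HGA found only in the brown strain would point to pyomelanin. For the manuscript, the best proof would be losing both HGA and colour on deleting *hppD*, then regaining both by complementation.

What is known about the timing comes largely from one high-yielding strain with faulty HGA breakdown. Mine may differ, and my time course will show whether it does.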